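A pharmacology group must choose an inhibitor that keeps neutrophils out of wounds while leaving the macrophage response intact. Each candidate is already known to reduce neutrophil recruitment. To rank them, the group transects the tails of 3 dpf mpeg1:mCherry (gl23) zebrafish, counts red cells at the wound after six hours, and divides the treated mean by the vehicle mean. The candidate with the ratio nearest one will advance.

Consider what generates a red cell. A wound holds M labeled macrophages and N neutrophils, and gl23 also labels a fraction f of those neutrophils. Hence:

Red count = M + fN.

An ideal inhibitor removes N and preserves M, giving a ratio of M/(M + fN). If fN is about a third of M, which is plausible here, that ideal drug scores only 0.75, and a weaker one outranks it.

One channel cannot separate the two terms. Crossing in mpx:GFP (i114) supplies three observable classes:

- Red-only cells give R = M.
- Double-positive cells give D = fN.
- Green-only cells give G = (1 − f)N.

It follows that **M = R** and **N = G + D**, with a relative red overcount of D/R. Judge macrophage sparing by R(treated)/R(vehicle).

Obtain these counts from a fixed region in full-depth, two-channel stacks, calibrated on single-transgenic siblings. D requires both colors throughout one outline within a slice, so overlapping cells and green inclusions do not qualify.

Because f varies with lines and injury, and existing estimates come from one laboratory, measure D/(R + G + D) in every group. Validate the winner with a csf1r reporter, omitting pigment cells.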